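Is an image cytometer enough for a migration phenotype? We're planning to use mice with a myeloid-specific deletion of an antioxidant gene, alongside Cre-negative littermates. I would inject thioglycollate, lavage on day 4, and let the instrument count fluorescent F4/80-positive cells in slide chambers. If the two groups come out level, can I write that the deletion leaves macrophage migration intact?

Best answer: Counting on day 4 is customary, but on any instrument it can overlook poor motility. HO-1+/− mice give normal counts despite reduced transwell migration. Whether your deletion behaves similarly is an open question, so start with what reveals their difference.

On day 4, give both genotypes either 1.25 µg LPS or PBS intraperitoneally. Count four hours afterward and test whether the decline differs between genotypes. Then, even if everything is level, check equal numbers of live macrophages that never saw LPS in transwells, with and without MCP-1. Write "intact" only if both assays agree with controls.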